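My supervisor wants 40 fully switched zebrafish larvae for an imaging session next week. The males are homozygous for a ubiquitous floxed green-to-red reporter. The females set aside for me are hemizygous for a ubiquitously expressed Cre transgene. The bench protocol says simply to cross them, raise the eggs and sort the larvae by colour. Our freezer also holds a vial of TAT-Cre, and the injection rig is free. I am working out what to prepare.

I should first ask where the enzyme will come from. If I were relying on injected TAT-Cre, the amount would be critical. That protein is never replenished, so an mRNA-sized dose does nothing visible and about 1 ng is needed.

Here, though, the mothers express Cre ubiquitously and supply it to their eggs. Even offspring that do not inherit the driver should convert fully. There is no dose for me to choose, and injecting would only add handling damage. The bench protocol is right, and the vial can stay in the freezer.

I will set up several pairs the evening before, keeping the driver on the female side, since Cre from the father converts less reliably. Every embryo will inherit the reporter, so about 80 fertilised eggs should cover ordinary losses. I will also cross a reporter male to a wild-type female to have unswitched larvae for comparison.

On day four I will check both channels and take 40 healthy larvae with uniform red and no green. I do not need to genotype for the driver to choose them.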